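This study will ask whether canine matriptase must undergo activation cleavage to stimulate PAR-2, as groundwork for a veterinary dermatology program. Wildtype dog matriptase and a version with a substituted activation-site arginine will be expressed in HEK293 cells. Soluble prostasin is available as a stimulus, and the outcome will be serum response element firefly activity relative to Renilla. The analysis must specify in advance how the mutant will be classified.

A quick classification based on soluble prostasin could call a working mutant dead. In HEK293 PAR-2 assays, zymogen-locked R614Q matriptase is unresponsive to soluble prostasin that stimulates wildtype, but it signals with coexpressed active, membrane-anchored prostasin and HAI-1. That false negative is established for R614Q and may or may not extend to the canine construct, so coexpression will be the primary test.

1. Each well of a 24-well plate in the primary arm will receive 100 ng each of matriptase, full-length active prostasin, HAI-1 and PAR-2 plasmids, with 50 ng of firefly reporter and 20 ng of Renilla reporter. The prostasin must retain its anchor.

2. A second arm on the same plate will receive soluble prostasin in place of the prostasin plasmid. Both arms will include wildtype and mutant, and HAI-1 will be identical throughout.

3. Each arm will have matching wells without matriptase. Further controls will be catalytically dead S805A matriptase, inactive S238A prostasin and each protease alone, which are expected to remain near background.

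4. Firefly will be divided by Renilla for every well, and each condition will be compared with the no-matriptase wells of its own arm. Only modest induction is expected from coexpression.

5. A mutant that signals with cotransfected prostasin will be classified as able to signal. If it does so only in that arm, the soluble result will be reported as a false negative. A wildtype response to soluble protein will not be used to validate mutant silence, since it shows only that the preparation stimulates a cleavable enzyme.

6. Similar mutant and wildtype responses will not be described as equivalent function. Weak induction could conceal a gap, as could HAI-1, which inhibits the cleaved enzyme and appears to spare the zymogen.

The mutant will be classified only once the coexpression arm and its controls are complete.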